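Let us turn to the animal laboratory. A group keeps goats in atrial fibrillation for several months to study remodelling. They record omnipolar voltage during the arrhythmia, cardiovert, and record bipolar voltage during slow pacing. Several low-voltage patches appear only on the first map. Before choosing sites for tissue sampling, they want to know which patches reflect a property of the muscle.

Those patches cannot yet be dismissed, because muscle can produce normal signals when driven slowly and weak ones when hurried. Map again from the same pacing site, with identical settings, at a rate approaching fibrillation with 1:1 capture. Patches that stay low during slow pacing are fixed, those returning only with fast pacing are functional, and those absent from both maps are unconfirmed. In people, the intervals are 600 and 250 ms, and most missing patches return. For goats, establish suitable intervals and check that yourself. Sample all three classes, since reappearance does not prove fibrosis.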